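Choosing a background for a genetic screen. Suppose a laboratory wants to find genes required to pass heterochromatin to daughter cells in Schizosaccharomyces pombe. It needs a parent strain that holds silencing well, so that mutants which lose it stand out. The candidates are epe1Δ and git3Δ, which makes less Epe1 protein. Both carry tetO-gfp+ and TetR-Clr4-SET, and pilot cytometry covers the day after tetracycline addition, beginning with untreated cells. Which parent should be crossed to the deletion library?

The parent must be well silenced before release, or bright progeny cannot be interpreted as having lost anything. Less Epe1 does not guarantee this. Deleting git3 increases spreading at the mating-type boundary but can impair silencing at the tethered reporter, whereas epe1Δ leaves initial silencing intact. This rests on limited evidence, so the pilot data should decide.

Define off cells using the 99th percentile of a GFP-negative strain, and compare each untreated distribution with silenced wild-type and unsilenced controls. For candidates that match silenced wild type, divide the final off fraction by the initial one and compare at equal doublings. Choose a parent with both an intact baseline and high retention, which will probably be epe1Δ.

A candidate with a shifted baseline should be set aside even if its ratio looks excellent. Its dark cells may carry different chromatin, and a small starting fraction makes the ratio erratic. It has an initial silencing defect, and its inheritance remains unknown. Apply the same untreated comparison to every screen hit before calling it an inheritance gene.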